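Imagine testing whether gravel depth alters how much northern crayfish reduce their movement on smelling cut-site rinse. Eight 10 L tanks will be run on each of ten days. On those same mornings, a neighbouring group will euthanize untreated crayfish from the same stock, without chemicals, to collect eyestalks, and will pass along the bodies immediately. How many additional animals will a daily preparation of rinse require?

Start by counting only the deaths that the assay itself causes. Each day, that number is donors needed minus suitable bodies already available, with a minimum of zero.

One body provides 100 mL of rinse from ten cut faces flushed with 10 mL each. Diluted tenfold, that makes 1 L. Eight tanks at 20 mL apiece need 160 mL, so one donor covers a day.

With no other supply, the total would be 10 × (1 − 0) = 10 animals. That is when freezing helps, because this species' rinse still curbs movement after about a month at −20°C. Labs differ in their success with it, so switching would require showing that thawed rinse equals fresh and beats water at the intended dose.

Here, a freshly killed animal arrives every testing morning regardless, giving 10 × (1 − 1) = 0. Frozen stock would spare no crayfish and would add a validation experiment. Order no additional donors, and prepare fresh rinse each morning from the bodies provided.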